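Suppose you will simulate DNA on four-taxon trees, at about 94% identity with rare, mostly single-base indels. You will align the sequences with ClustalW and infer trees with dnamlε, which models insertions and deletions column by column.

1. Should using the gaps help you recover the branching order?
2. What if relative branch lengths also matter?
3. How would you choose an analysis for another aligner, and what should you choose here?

1. Gaps in an automatic alignment are estimates. Counting ClustalW's gaps here recovers the branching order no more often than treating them as missing, although the true gaps would help.

2. Keep dnamlε. With such short indels, expect about 10% less error on a score combining order and relative lengths.

3. Another aligner might differ. Simulate a few hundred matching families, remove their gaps, realign with it, and require the indel model to beat gaps as missing by more than sampling error. Here, for branching order alone, choose gaps as missing.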